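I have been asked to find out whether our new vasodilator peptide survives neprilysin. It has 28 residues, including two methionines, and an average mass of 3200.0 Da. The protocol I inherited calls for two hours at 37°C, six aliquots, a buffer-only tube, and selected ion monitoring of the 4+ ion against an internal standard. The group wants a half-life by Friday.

What could make that ion disappear? Cleavage could, but so could methionine oxidation, which leaves the backbone whole. Oxidized forms can approach half the total in two hours, so I could end up reporting a half-life for a peptide that was never cut.

Could I subtract the buffer-only tube? That is unsafe, because oxidation may depend on the enzyme preparation. The cause is unsettled, so I need to measure it in each aliquot.

I'll take time zero before adding enzyme and run full scans of the first and last samples. Alongside m/z 801.0, I'll look for 805.0 and 809.0, which carry one and two extra oxygens, then monitor every full-length form I find. Each needs its own integration window, since sulfoxides usually elute earlier.

My quantity is R = (unmodified area + all oxidized areas)/internal standard area, and percent uncleaved is 100 × R(t)/R(0). If that falls while fragments grow, I'll fit a decay. If it stays flat without fragments, and angiotensin II is cleaved in parallel, I'll report resistance and list the oxidized fraction separately.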